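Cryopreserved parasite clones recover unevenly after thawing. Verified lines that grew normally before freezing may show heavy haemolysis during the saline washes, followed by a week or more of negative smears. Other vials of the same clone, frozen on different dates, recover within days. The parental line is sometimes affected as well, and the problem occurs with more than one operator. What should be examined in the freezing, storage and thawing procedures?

Start with the freezing records, because variation by freeze date across lines and operators points to how each batch was made. Assuming these are Plasmodium cultures in glycerol, examine the following, in order.

- Check the stage and blood quality. Mainly young rings survive, while mature parasites and old red cells lyse. Freeze healthy cultures at roughly 3 to 5% rings in blood under two weeks old.
- Check glycerol addition, the main suspect when the whole pellet lyses. Measure the pellet, add 0.33 volumes of Glycerolyte 57 dropwise with mixing, rest five minutes, then slowly add 1.33 volumes.
- Check storage history. Freeze overnight at minus 80 °C, move to liquid nitrogen, and look for poor batches sharing a box or warming event.
- Check the salines and their timing. Thaw quickly at 37 °C, add 0.2 volumes of 12% NaCl dropwise, and rest five minutes. Slowly add 10 volumes of 1.6%, spin gently, then wash in 0.9% with 0.2% glucose.

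To separate these, have one person thaw good and bad batches together with fresh solutions. If only the bad batch lyses, freezing or storage is responsible. If both recover, suspect the old solutions.

Give poor thaws fresh blood, change the medium next day, and keep them drug-free for up to three weeks. Test-thaw each new batch before discarding its culture.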